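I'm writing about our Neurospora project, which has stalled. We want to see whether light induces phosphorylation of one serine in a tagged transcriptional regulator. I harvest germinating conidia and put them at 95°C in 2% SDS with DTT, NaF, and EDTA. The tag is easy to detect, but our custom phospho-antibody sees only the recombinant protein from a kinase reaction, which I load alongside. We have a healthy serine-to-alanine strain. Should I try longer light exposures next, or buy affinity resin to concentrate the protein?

Both options would rely on an extraction that you have not yet tested. A phospho-specific band can go missing when cells are heated in SDS, even though fluoride and EDTA are present and the tag still blots well. The resin might then concentrate protein that has already lost its signal. Your recombinant lane offers no reassurance, since that protein goes directly onto the gel.

Start with a single illuminated culture. Collect two equal portions at 4°C and snap-freeze them immediately. Put the first through your current protocol.

For the second, prepare ice-cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, and 50 mM NaF with protease inhibitors. Unheated 8 M urea is an alternative if you need denaturing conditions. Add roughly 300 µl to the cells and disrupt them with 0.5 mm glass beads in about three one-minute bursts, chilling after each. Check breakage under the microscope and aim for 5 µg/µl protein.

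Once SDS loading buffer is in the bead extract, divide it. One tube stays unheated and the other spends five minutes at 95°C. Load around 50 µg from each beside your usual extract, probe for the phosphosite and the tag, and divide the first signal by the second for a relative comparison.

If the band appears only with beads, your earlier blanks depended on sample preparation. Drop the heating step if the heated tube loses it. If both tubes keep it, suspect another difference, such as detergent, pH, or disruption. Then confirm that your alanine strain and an excess of unphosphorylated recombinant protein both give no band.

Should all three lanes be empty, spike phosphorylated recombinant protein into cells before breaking them. Good recovery would make the resin and longer illumination reasonable next moves.

These are suggested diagnostics resting on slim evidence, and the mechanism is unknown. If hot SDS turns out to work as well for your site, stay with it, because it suppresses phosphatases more reliably than Triton.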